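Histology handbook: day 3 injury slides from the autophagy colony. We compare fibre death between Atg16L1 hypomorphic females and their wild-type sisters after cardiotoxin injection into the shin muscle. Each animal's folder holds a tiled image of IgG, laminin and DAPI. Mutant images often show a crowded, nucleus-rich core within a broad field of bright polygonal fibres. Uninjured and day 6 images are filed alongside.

Bright polygonal fibres outside the infiltrated core have become permeable but may survive.

1. Score IgG-positive fibres as leaky when they have normal size and shape for their genotype, peripheral nuclei and no surrounding infiltrate. Calling them dead could greatly exaggerate mutant necrosis.
2. Require surrounding or invading cells before scoring necrosis. Internal dystrophin cannot decide, because both classes show it.
3. Inspect that region at day 6, since evidence for survival is thin. Full-sized, IgG-negative fibres with peripheral nuclei support recovery, whereas small, centrally nucleated ones indicate replacement.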